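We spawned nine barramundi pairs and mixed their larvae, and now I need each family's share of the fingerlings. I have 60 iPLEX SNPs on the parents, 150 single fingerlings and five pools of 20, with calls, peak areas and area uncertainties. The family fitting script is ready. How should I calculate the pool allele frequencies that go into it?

Most people would divide raw areas, but absent alleles often get small areas that scatter homozygotes. Instead, subtract each peak's uncertainty from its area in all samples, giving x for A and y for B. This can tighten homozygotes while barely disturbing heterozygotes. Drop totals below about 3, zero negatives, and calculate p = atan2(y, x)/(π/2) in radians.

Interpolate pools between each SNP's three genotype means, taken as 0, 0.5 and 1, clamping outside. Heterozygote-only correction cannot fix homozygotes lying far from the ends. Evidence for subtraction is slim, so compare cluster plots both ways.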